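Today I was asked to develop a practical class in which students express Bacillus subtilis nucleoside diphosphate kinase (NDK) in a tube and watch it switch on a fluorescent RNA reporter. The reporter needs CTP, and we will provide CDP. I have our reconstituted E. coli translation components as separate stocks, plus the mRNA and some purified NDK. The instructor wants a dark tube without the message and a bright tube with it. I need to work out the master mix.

Most people would just skip the purified NDK, then repurify everything if the blank glowed. But host NDK hides in other stocks, where 0.1% of a micromolar protein is nanomolar enzyme. Trigger factor can stay highly active even after stringent cleaning. It is dispensable for translation, so I will omit it, restoring only a verified clean batch if my enzyme needs it.

To track the other stocks before and after cleaning, I will incubate each at double its working concentration with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C. My buffer is 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. A fluorometric ATP kit gives the readout, and tubes lacking CTP reveal ATP made by myokinase.

Every tagged protein I keep gets two affinity columns back to back. I will try high salt with nonionic detergent and let the assay guide changes.

For ribosomes, my base is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. I will dilute them twentyfold into base with 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol, spin at 150,000 g for two hours at 4°C, and rinse and dissolve the pellet in base with 30 mM KCl. After a second wash, three cycles of tenfold low-salt dilution and concentration on a 30 kDa filter will clear the wash buffer.

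I will compare the finished mix with a blank and NDK at 1.6 and 16 nM, then check that mRNA turns the reporter on. I must also measure yield, since cleaning may leave too little product for a gel. Some uncleaned mix stays aside for that demonstration.

With just one laboratory's evidence behind this, my controls decide. That includes testing background CTP formation with and without creatine kinase and myokinase individually.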